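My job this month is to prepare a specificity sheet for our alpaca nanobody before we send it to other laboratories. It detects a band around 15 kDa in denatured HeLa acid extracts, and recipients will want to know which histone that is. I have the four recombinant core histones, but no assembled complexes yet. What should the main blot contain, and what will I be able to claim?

My instinct is to give each histone a lane, but that assumes one chain is enough. Chromatibody shows that it needn't be, since it gives a band of this size while binding only when H2A and H2B are together. Its ELISA specificity is reproducible. The blot evidence is only visual and concerns that nanobody alone, so I can't predict ours from it.

I'll run the four singles, equimolar H2A plus H2B, equimolar H3 plus H4, and the HeLa extract. I'll match the amount of each histone and leave the gel conditions unchanged. I don't know that a fresh mixture substitutes for an assembled dimer, so blank purified lanes would send me to a native binding assay before I blamed a modification.

If a single histone reacts, I can name it. If only a mixture reacts, I'll incubate each blotted partner with the other in solution before probing. I'll also obtain assembled complexes and compare them with single histones by ELISA, coating at 10 µg/ml. The sheet will name a complex only after that overlay and the ELISA agree.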